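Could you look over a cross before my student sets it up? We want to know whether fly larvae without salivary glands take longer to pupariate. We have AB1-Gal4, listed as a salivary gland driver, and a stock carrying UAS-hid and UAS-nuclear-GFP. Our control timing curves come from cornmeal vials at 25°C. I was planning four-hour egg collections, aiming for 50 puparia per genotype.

Change the driver first. Expect AB1 with hid to leave no surviving larvae, however many eggs you collect. C147, T155 and 34B share this problem, most likely because they also express somewhere essential.

Order a GawB-derived hsp70-Gal4, such as the third-chromosome insertion, and never heat-shock it. It is already on in the glands throughout larval life, so hid can remove them while allowing pupariation.

Have your student cross it to nuclear GFP alone and check that only glands glow in each instar. Then cross it to your hid stock and confirm that the glands disappear. Keep your 25°C incubator, and avoid anything that reaches 30°C, including a warm microscope stage. Heat could switch on hid everywhere.

Replace the cornmeal with fresh yeast paste, about one part dry yeast to one part water, kept moist. Glandless larvae probably need soft food. Repeat your timing curves with reporter-only controls on that paste.

Neither the delay nor the survival rate is established. Measure the pupariating fraction in a pilot, then divide 50 by its lower confidence limit to get your minimum hatchling count.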